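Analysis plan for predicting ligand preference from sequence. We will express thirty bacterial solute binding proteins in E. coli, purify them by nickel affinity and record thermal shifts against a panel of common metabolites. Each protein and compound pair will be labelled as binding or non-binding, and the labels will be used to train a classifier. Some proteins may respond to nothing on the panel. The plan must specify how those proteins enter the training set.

Every wholly unresponsive protein will undergo four consecutive, strongly agitated dialyses and be rescreened on the original panel before labelling. Ordinary preparations of tight binders can appear flat yet shift about 10 °C after such treatment, possibly through removal of host ligand or contaminants. Evidence comes mainly from one arginine-binding protein, so we will record how often ours change. Immediate labelling could teach the classifier false negatives, even though excess ligand should theoretically stabilise occupied proteins. Shifts above about 2 °C will be checked calorimetrically, and persistently flat proteins will remain unassigned.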